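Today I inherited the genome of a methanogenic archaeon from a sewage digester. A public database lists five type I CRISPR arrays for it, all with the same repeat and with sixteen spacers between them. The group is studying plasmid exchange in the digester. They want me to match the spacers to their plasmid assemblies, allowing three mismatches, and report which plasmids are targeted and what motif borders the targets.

A quick run could declare targeted plasmids untouched. In arrays this small, the reported repeat may be truncated, leaving its missing bases attached to every spacer. Those bases match a target only a quarter of the time, so eight would contribute about six mismatches, twice my allowance. If they sit at the 5′ end, surviving hits will also have their PAM buried within the supposed protospacer. Five agreeing arrays don't reassure me, since all could share the error.

I will therefore orient the arrays using a characterized related repeat and compare the sixteen spacers with each other, first flush left and then flush right. If several consecutive end positions are nearly identical throughout, I will hand that stretch back to the neighboring repeat, stopping where diversity begins, and verify that the rebuilt internal repeats agree. Varied ends and a full-length repeat would need no edit.

Only then will I search, discard matches within CRISPR arrays, apply the cutoff across whole spacers, and plot both flanks. Any motif remains tentative without an interference test.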